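Why might a protein be present yet achieve nothing?

In leaf cells kept dark, a protein bound for the chloroplast's internal membranes can linger in the surrounding fluid. Light gets it there, probably by supplying the proton gradient needed for insertion.

In animal cells lacking its import carrier, added Hsc70 stays mostly outside the nucleus and fails to lower the reporter of a transcription factor within. A nuclear address tag restores repression. Both proteins are made but undelivered.

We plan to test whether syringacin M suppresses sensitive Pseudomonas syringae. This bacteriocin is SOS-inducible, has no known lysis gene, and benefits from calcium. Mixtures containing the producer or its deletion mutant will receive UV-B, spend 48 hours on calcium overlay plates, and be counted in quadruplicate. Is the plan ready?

Again, nothing ensures the journey on which function depends.

| Protein | Stuck in | Needed in |
|---|---|---|
| Chloroplast protein | Fluid interior | Internal membranes |
| Hsc70 | Cytoplasm | Nucleus |
| Syringacin M | Producer, probably | Competitor |

Expect a false negative. UV-B gives no suppression, and nor does mitomycin C, despite raising transcription.

Each blockage has its own remedy, and here drying releases the protein. Revise the plan:

- Establish the mixtures on filter discs for 16 hours at 28°C.
- Dry four hours at 33% humidity, keeping undried controls.
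- Regrow unrinsed on fresh calcium plates until hour 48.
- Compare sensitive counts between producer and mutant mixtures, checking that producer and mutant rebound equally.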